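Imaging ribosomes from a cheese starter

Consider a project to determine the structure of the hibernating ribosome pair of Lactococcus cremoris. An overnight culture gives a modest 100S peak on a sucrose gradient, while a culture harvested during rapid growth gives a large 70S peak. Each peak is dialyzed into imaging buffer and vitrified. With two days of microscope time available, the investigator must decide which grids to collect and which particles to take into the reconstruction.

Screen both preparations as potential sources of dimers, and collect from whichever grids show them. Using the 100S sample alone may waste a substantial supply, because a peak's name records only how its contents sedimented during the run.

Lactococci have a long hibernation promoting factor (HPF) that binds to itself. A ribosome bearing an HPF dimer is thought to leave the gradient with one binding domain free and acquire a partner later. The 70S grids can consequently be crowded with authentic 100S particles. A dimer-free control requires removing HPF or its C-terminal domain genetically.

Because this behavior is documented for only one species and procedure, measure it locally. Annotate D dimers and M monomers in sample micrographs, and calculate the on-grid share of paired ribosomes, 2D/(2D+M). Use the annotations to judge automatic picking, turning to manual selection if monomers persist through classification. Verify a consistent 30S–30S interface, then classify all dimers jointly with their origins recorded. Merge the sets if both populate the same classes. Finally, apply a soft mask to one subunit, since rotation between partners limits whole-dimer resolution.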